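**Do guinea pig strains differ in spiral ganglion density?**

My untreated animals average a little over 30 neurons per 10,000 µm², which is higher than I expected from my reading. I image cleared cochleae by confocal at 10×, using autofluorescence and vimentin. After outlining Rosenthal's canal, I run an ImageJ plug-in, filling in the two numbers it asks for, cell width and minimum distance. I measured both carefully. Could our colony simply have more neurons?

**Best answer**

A dialog that asks only for width and minimum distance is the clue. It sounds like ITCN from the official ImageJ site, which reportedly omits the detection threshold and works at 0.0. Faint peaks probably get accepted as cells, and you end up with around 1.6 detections for every neuron a person would count. Careful size measurements will not cure that.

Before considering strain, get the other ITCN version, from the Center for Bio-Image Informatics at UC Santa Barbara, and run the same outlines with the threshold at 0.1.

If you cannot rerun them, multiply your whole-cochlea mean by 0.63. A density of 32 would become about 20, which is ordinary for unimplanted guinea pigs. Do not apply this to anything recounted at 0.1.

That multiplier has not been widely tested, and it varies along the cochlea. Ask someone who has not seen your numbers to count identical areas in each turn, then use their total divided by yours instead. Also find out which version and threshold any paper used before comparing it with your colony.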